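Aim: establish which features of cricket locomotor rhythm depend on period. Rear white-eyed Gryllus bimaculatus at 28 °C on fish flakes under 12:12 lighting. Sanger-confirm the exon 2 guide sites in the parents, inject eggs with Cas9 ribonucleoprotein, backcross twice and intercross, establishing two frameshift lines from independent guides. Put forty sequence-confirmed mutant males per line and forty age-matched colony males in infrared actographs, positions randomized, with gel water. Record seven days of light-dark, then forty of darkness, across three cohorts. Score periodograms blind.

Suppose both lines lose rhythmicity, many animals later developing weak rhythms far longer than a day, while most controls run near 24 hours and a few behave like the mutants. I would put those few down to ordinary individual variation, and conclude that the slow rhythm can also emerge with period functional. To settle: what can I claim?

We have two claims here, and each depends on which copies of period ended up in the actographs. On the mutant side, the trail is well documented. Backcrossing and intercrossing remove founder mosaicism, and the tested males are sequence-confirmed. An off-target mutation is unlikely to produce the same behavior with two independent guides. Exon skipping or a downstream start could leave some protein, so we should say frameshift rather than proven null, but that does not undermine the link to losing the normal rhythm.

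The controls reach us by another route. They come straight from the colony, and nobody has sequenced them. Reading the guide sites in the parents tells us about a short stretch of exon 2 in a few animals. A white-eyed laboratory stock has probably passed through a bottleneck, and it could carry a recessive defect elsewhere in period, such as a stop codon, splice mutation or insertion. As a rough illustration, an allele frequency of one in four would make two or three of forty animals homozygous at an autosomal locus. Stray edited animals entering the colony could have a similar effect.

Could the odd controls simply be aging or declining over 47 days? That could weaken rhythms and produce spurious periodogram peaks, but it explains less readily why a few reproduce the particular mutant sequence of arrhythmia followed by a slow rhythm. Randomized positions argue against a local disturbance. Such a close resemblance is a reason to suspect the same gene, and those few animals are the only evidence for the second claim.

We can claim with good confidence that normal free-running rhythmicity depends on period, and that weak slow rhythms can appear despite these frameshifts. I would withhold the claim that they also emerge with period functional, because hidden mutants are a real risk, although unproven. The one addition is to sequence the whole period transcript and corresponding genomic regions in the unusual controls alongside normal ones, including its splicing and abundance.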